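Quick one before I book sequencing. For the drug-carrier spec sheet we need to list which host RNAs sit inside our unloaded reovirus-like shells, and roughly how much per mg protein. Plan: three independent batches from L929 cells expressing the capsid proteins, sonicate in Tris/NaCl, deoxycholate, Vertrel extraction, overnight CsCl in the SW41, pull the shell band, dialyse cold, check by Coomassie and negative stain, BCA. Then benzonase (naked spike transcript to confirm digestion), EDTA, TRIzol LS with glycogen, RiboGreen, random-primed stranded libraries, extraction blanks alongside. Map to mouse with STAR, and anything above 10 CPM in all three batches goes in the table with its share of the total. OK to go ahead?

What RiboGreen and the libraries will report is RNA that travels with the band and survives benzonase. That includes RNA inside your shells, but also RNA protected by anything else in the fraction. The naked spike shows only that exposed RNA is digested, and extraction blanks reveal only contamination from reagents and handling.

So what else from L929 cells could get through? Deoxycholate and Vertrel should remove most membrane vesicles, and free RNA and ribosomal material are much denser than protein shells in CsCl, so those worry me less. Host protein particles are harder to dismiss. Vaults are large, hollow, mostly protein assemblies that carry small RNAs, and they could plausibly band near empty shells, at roughly 1.3 g/mL. Endogenous retroviral particles are another possible source, although they may survive the preparation less well. Either could shield RNA from the nuclease.

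Would Coomassie and negative stain catch this? They would reveal heavy contamination, but unloaded shells may contain so little RNA that a minor particle population supplies most of it. Even with completely empty shells, I could imagine measurable RNA and a reproducible list of mouse transcripts. Contaminants would recur in all three batches, and 10 CPM is only a share of whatever was recovered. Both the identities and the amount per mg could therefore be wrongly attributed to the carrier.

Before booking, I would add one control: matched L929 cells without capsid expression, taken through the whole procedure, collecting the same density fraction even if no band is visible. Compare absolute RNA yield and yield-scaled transcript amounts per starting cell number, and list as probably encapsidated only what clearly exceeds that background. I am unsure how large the background will be, but fairly confident the present controls cannot support the word "inside".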